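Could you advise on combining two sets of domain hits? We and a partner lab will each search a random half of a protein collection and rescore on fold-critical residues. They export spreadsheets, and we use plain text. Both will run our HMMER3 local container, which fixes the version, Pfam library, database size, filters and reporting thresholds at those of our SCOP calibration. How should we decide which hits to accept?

Pooling scores from two sources makes me ask whether they were selected and scored alike. If they weren't, equal values can hide unequal error rates. Rescored false hits from HMMER3 local, for instance, look stronger than those from HMMER2 glocal, probably partly because of what each program chooses to report.

That requires some difference between the searches, and your container leaves none. A sequence would yield the same hits and scores in either lab, under the very settings you calibrated.

Convert the files to one format and concatenate them. Then read the fold-critical cutoff for your target error rate from your existing calibration, and apply it to the whole table.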